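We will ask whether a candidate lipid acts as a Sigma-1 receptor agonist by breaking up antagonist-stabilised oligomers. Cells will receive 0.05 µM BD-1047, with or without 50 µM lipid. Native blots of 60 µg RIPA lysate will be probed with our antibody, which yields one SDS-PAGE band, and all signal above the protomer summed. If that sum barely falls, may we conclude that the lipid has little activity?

Your sum lets a single label decide what counts, in circumstances where its exclusivity hasn't been shown. Such labels can admit bystanders, and bystanders that ignore a treatment make the responders look sluggish. Fly geneticists meet this with a fluorescent mark for mutant cells that is dependable in the developing wing. In the brain it also lights up nonmutant lineages, probably through epigenetic silencing, and mutations appear only partly effective.

Here the label is the antibody and the unfamiliar setting is the native gel. Unrelated signal in your sum would shrink the proportional fall, and you might abandon a real agonist. So the conclusion would not yet follow.

The likely offender is the top band. On heavily loaded native RIPA blots it can be as strong in knockout as in wild-type cells, whatever SDS-PAGE shows, and it diminishes with less lysate. Its identity is unknown, but regard it as probably non-specific.

Amend the proposal to compare both genotypes at 25 and 60 µg. Keep only the knockout-sensitive middle oligomers (O) and lower protomers (P), and confirm that BD-1047 alone shifts signal from P to O relative to vehicle. Then test whether the lipid lowers O/(O+P) against antagonist alone, with PRE-084 as the positive control.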